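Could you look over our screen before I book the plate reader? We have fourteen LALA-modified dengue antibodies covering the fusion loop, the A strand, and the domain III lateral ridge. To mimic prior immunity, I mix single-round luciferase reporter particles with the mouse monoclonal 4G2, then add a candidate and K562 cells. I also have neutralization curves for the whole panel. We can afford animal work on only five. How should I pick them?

Replace 4G2 first. Competition against one fusion-loop monoclonal can reject candidates that would overcome patients' antibodies. Use several human sera from primary infections with other serotypes, each separately at its peak enhancing dilution. Divide background-subtracted luminescence with serum plus candidate by that with serum alone. Across epitopes, low ratios should predict protection better than neutralization or avidity.

Start with the five that have consistently low ratios, and test them in mice given those same sera. The predictor has little validation, especially with luciferase, so check it against survival and keep the other nine in reserve.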